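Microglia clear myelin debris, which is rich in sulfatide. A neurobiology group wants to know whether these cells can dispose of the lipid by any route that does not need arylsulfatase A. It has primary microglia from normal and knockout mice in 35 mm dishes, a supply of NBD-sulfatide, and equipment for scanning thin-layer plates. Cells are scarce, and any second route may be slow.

For each product, the amount formed equals substrate taken up multiplied by the fraction converted to that product. A slow route therefore needs generous loading. Albumin supplies little, whereas a cationic reagent can carry anionic sulfatide much as it carries DNA. Hence each dish receives 5 nmol NBD-sulfatide in 1.5 µL methanol, premixed with 1.5 µL FuGENE HD, for 6 hours at 37 °C. A three- to fourfold gain is possible but unverified in microglia, so test survival and label per milligram of protein with both carriers.

Next, product retained equals product formed minus product exported. Export dominates, leaving cell extracts with only a remainder. Hence, after washing and an 18-hour chase, extract the medium on C18 and chromatograph it in chloroform/methanol/acetic acid (190:9:1) with labeled standards.

Finally, arylsulfatase A yields galactosylceramide, which is degraded onward to fatty acid, while direct deacylation skips that intermediate. Total product therefore cannot distinguish the routes, and the bands must be quantified separately. Fatty acid without galactosylceramide in knockout medium points to a bypass.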